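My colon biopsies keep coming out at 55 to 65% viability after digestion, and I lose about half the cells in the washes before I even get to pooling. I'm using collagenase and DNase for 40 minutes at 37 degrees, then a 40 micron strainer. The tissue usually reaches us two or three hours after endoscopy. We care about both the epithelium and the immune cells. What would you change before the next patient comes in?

I'd strip off the epithelium first and digest only the remaining tissue. The likeliest problem is epithelial cells dying during 40 minutes of warm collagenase, which the immune cells tolerate much better.

Rock the biopsies in calcium- and magnesium-free HBSS with 5 to 10 mM EDTA and HEPES for 15 minutes at 37 degrees, then shake off the crypts. Pellet them and give them about 5 minutes in TrypLE with 10 µM Y-27632. Rinse the remaining tissue well, since EDTA inhibits collagenase, and digest it for 20 to 30 minutes in your usual mix.

The wash losses probably come from dead cell clumps and sticking to plastic. Use BSA-coated low-bind tubes, a swinging bucket at 300 to 400 g for 5 minutes at 4 degrees, and a rinsed 70 micron strainer. Save the 40 micron filter for just before loading.

Two or three hours in transit is usually fine if biopsies go straight into cold medium on ice, so send prefilled tubes to endoscopy.

Count each fraction before and after washing to locate the losses. If the epithelium still dies, try cold-active Bacillus licheniformis protease for about 30 minutes on ice. If viability stays below 70%, pool first and do one dead cell removal, accepting some epithelial loss.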